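A blank yeast two-hybrid plate is easily misread as proof that two proteins don't bind. If their membrane anchors were removed to suit this nuclear assay, a real interaction may have gone too, possibly because the anchors form the contact or align the partners. A part can fail where the whole succeeds.

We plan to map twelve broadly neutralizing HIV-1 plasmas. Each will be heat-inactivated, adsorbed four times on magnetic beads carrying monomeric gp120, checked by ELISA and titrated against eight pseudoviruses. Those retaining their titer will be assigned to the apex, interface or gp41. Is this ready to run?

This plan also lets a piece speak for an assembly, so binding that needs the surroundings will be missed. Here gp120 is the trimmed protein and the Env trimer the intact one. Antibodies to the N332 glycan supersite can escape the beads and be misassigned. They may prefer trimers or need different glycans, so there is no single missing piece to restore.

Weak depletion does not exclude N332. Up to about half of N332-dependent broad plasmas can resist it, although laboratories disagree. Amend the plan:

1. Test every plasma against single and double N332-supersite glycan knockouts.
2. Look for titer losses above twofold in more than three backgrounds.
3. Check adsorption against these results, and let consistent knockout effects decide.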